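In a deep, single-protein tree with short internal branches, some of the slowest-evolving sequences can form an unexpected clade that receives strong likelihood and Bayesian support and survives removal of long-branch taxa. Accepting it on those grounds therefore risks reporting similar rates as kinship. The pattern occurs in eukaryotic trees of the RNA polymerase subunit RPB1. Whether it extends to multigene alignments, shallow divergences or profile mixture models isn't established.

One possible, untested explanation is that faster lineages attract each other, leaving slow ones grouped by retained ancestral residues. However, similarly slow sequences can fall outside the clade, and parsimony, usually the method most prone to rate artifacts, can give it weak support. The members could instead share derived residues through kinship, lateral transfer or convergence.

Whichever explanation holds, seek outside evidence before accepting such a clade. Look for the same grouping in other genes where its members are not unusually slow, and for shared indels or intron positions. Such markers in the original gene cannot exclude lateral transfer, and finding none counts only weakly against the clade.

To check whether the grouping tracks rate, keep each lineage's shortest-branched sequence. Count every sequence's unique substitutions at otherwise invariant columns, including only one suspect member at a time, because relatives mask each other's changes. Treat close counts as ties. If every member ranks among the slowest, distrust the clade's support values. If not, slowness is a less likely explanation, but still seek outside evidence. Neither result shows why the clade forms.

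Tracking rate does not make a clade false. Widely accepted groups can do so too, as when animals and fungi pair as the faster lineages in a slow set.

A second ranking is workable, though not shown to be better. Add 100 random sequences of average amino acid composition, one at a time, and record where each attaches under parsimony with 20 random addition orders. Remove real sequences attracting 5% or more, and repeat on three successively smaller sets. Those attracting the fewest appear least diverged, although relatives mask each other here too.

The usual approach remains right for an independently established lineage on a long stem, which generally holds together even when fast, provided its members have not diverged too far from their common ancestor. Ordinary long-branch diagnosis also suffices when two fast sequences pair under parsimony and model-based methods return one to its known group.

Accept a clade that independent evidence beyond this gene corroborates, however slow its members. Otherwise, report an unexpected clade as unresolved by this gene, whatever its support.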